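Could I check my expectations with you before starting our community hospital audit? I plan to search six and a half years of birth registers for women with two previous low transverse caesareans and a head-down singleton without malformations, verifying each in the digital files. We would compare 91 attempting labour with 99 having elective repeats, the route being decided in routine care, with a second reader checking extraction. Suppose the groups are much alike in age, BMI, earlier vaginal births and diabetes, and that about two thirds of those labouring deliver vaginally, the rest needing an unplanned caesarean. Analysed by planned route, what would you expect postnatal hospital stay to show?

Let's split the 91 women attempting labour into about 61 who deliver vaginally and 30 who have an unplanned caesarean. All stay in the labour group, so we are comparing a weighted average with the stay of the 99 elective patients. As rough figures, we can use two days after vaginal birth, three after elective surgery and three and a half after unplanned surgery. That gives us two and a half days against three.

Could the unsuccessful labours erase the advantage? We have two vaginal births for each unplanned caesarean, so the extra stay after unplanned surgery, relative to elective, must be twice the saving from a vaginal birth. With our figures, those 30 women would have to average five days. That is unlikely, since most recover much as elective patients do. A rupture or severe infection could produce a long admission, but even ten extra days for one woman adds only about a tenth of a day to the group mean.

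Next we should ask whether clinicians steered the best candidates towards labour, especially women who had already delivered vaginally. That could flatter the result, but it requires a substantial imbalance, and our groups are alike in earlier vaginal births as well as age, BMI and diabetes. Some unrecorded selection may remain, though it is unlikely to rival the effect of two thirds of a group avoiding abdominal surgery.

So we should expect a shorter postnatal stay with planned labour, by roughly half a day to a day on average, depending on local discharge practice. Stays in that group will be more spread out, shortest after vaginal birth and similar to or a little longer than the elective stays after unplanned caesarean. We can keep planned route as the main comparison and show that breakdown to explain it.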